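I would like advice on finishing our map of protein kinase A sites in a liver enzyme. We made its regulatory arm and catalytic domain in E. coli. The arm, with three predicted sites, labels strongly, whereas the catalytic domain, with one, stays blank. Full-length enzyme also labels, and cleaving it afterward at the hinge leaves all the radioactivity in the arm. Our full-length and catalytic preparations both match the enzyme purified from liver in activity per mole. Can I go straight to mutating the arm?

Yes, go ahead with the arm. A blank domain is doubtful when it may have misfolded in bacteria, hiding a site that a shorter piece would reveal. Your preparations have native activity, which is good evidence that they are folded, and the domain stays unlabeled within the working full-length enzyme. Cutting it into smaller pieces would add little and could expose a residue that the kinase normally cannot reach.

1. Align the arm across species and note which of its three sites are conserved.
2. Make each single alanine mutant and the triple mutant in the full-length enzyme, which preserves any distant docking contacts.
3. Purify them beside the wild type. Check solubility and activity so that you do not mistake structural damage for the loss of a site.
4. Run matched kinase time courses, with inactive-kinase and no-substrate controls, and a tag-only control if your protein is tagged.
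5. Subtract background from each band and divide by the moles of enzyme loaded. Repeat with independent preparations. The single mutants will indicate which sites contribute, and the triple should approach background if you have found them all.
6. Confirm the assignments by mass spectrometry. If the triple mutant still labels, use the same analysis to search for a site that the prediction missed.
7. Look for the confirmed phosphopeptides in enzyme from liver cells, with and without stimulation of protein kinase A.
8. Express alanine and glutamate versions in cells lacking the enzyme, and compare rescue with wild type and empty vector at similar expression levels. Include every confirmed conserved site, even a weakly labeled one. If both substitutions fail, consider structural damage as well as a need for phosphorylation cycling.

You can report the catalytic domain as not detectably phosphorylated under these conditions and leave it out of the mutagenesis.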